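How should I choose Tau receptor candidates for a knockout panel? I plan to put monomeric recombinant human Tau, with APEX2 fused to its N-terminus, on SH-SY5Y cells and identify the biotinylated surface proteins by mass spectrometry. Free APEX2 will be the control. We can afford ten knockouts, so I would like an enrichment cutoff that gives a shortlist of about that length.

Change the bait before choosing a cutoff. N-terminal APEX2 can abolish Tau's binding to these cells, despite its distance in sequence from the heparin-binding repeats, so you could spend ten knockouts on background. Put APEX2 at the C-terminus, which gives efficient, dose-dependent binding.

Incubate cells separately with the fusion, untagged Tau and free APEX2, each around 200 nM, for 30 minutes at 4 °C. Wash cold and blot retained protein beside inputs and untreated cells. Screen and rank candidates only once the fusion binds like untagged Tau and above free APEX2.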